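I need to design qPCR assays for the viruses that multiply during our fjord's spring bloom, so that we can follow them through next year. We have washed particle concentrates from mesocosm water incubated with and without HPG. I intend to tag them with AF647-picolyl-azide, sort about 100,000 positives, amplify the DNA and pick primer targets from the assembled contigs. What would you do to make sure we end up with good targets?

Your targets depend on which virions the sorter can see, and ordinary 30-minute labeling may leave these tiny particles too dim. Start with a six-hour, oxygen-free reaction instead. Purge solutions with argon, then combine CuSO₄ (0.5 mM), THPTA (2.5 mM), aminoguanidine (25 mM), sodium ascorbate (25 mM) and very dilute dye (0.1 µM) with each concentrate. Keep tubes full, sealed and dark at room temperature. This can improve both signal and background while leaving amplifiable DNA. The timing is not a proven optimum, so compare separation from your control at both durations.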